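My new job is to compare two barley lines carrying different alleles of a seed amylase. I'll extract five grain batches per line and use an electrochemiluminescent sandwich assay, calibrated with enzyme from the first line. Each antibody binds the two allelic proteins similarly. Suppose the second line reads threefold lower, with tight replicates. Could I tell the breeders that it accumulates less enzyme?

What catches my eye is that the protein's identity changes along with the thing I'm comparing, while the yardstick stays fixed. Any method that recognises a small part of its target can confuse a changed part with a reduced amount. I remember that some probes for eukaryotic actin hardly stain the actin of Lokiarchaeum, probably through poor affinity, although another probe shows that it's there.

The second allele could be my faint actin. If so, the breeders might discard a perfectly good line. Similar binding sounds reassuring, but it was measured one antibody at a time. In sandwich ELISA, variants that pass that test can still differ about fourfold in response, possibly because the first antibody's grip alters a remote site. The evidence is narrow, so for barley on this instrument I can only suspect a bias, in either direction. Tight replicates would merely repeat it.

Before reporting anything, I need each enzyme to serve as its own calibrator. I'll purify both from grain, measure them by A280, and run their dilutions side by side in a matched extract matrix. Apparent concentration on the old curve divided by known concentration gives me a response factor. Near one-third, it would explain the whole gap. I'll tell the breeders about a difference only if it remains when each line is read against its own enzyme.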